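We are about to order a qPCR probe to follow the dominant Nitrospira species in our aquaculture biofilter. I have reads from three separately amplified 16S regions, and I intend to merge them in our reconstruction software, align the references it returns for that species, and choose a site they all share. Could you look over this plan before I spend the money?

Designing straight from the merged output risks accommodating sequences your biofilter never contained. The software fits counts, so uneven amplification and read errors can add spurious references.

First reconstruct the community from each region individually too, keeping settings fixed. In all four outputs, spread each group's frequency evenly over its references, normalize within your species to get p, and compute exp(−Σ p ln p). Record all four scores and provisionally align the lowest-scoring run's candidates. Fewer candidates need not mean correct ones, so confirm that the other regions' reads support them before ordering.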